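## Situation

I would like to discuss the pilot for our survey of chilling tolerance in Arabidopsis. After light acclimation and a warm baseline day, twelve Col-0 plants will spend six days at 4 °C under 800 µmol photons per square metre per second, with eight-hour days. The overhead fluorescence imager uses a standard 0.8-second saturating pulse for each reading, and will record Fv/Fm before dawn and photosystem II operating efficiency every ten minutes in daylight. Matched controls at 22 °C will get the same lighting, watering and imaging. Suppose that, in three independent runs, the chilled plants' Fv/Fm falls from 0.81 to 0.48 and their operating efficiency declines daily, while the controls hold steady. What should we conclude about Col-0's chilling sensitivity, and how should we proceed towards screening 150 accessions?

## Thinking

A fall from 0.81 to 0.48 in three runs is hardly noise, so the question is what produced it. Readings before dawn exclude rapidly reversible quenching, although sustained quenching can persist through a cold night and contribute alongside damage. The light is strong, and cold slows both carbon fixation and photosystem II repair, so this is chilling in high light. That is a reasonable stress to survey, and it could explain the whole decline.

Is anything else different between the groups? They receive identical imaging, but it need not have identical consequences. A reading every ten minutes for eight hours means 48 saturating pulses daily, or 288 overall. Warm leaves can drain those bursts of electrons and repair damage. Chilled leaves may not, so steady controls only show that the pulses are harmless at 22 °C.

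Can such brief flashes matter? Assuming about 6,000 µmol per square metre per second, they add only around one percent to the daily photons, so I would drop total dose as the explanation. Their intensity is harder to dismiss. Photosystem I is known to be vulnerable both to sudden electron surges and to cold, and it recovers over days. Small injuries could accumulate, back up electron transport and lower both of your readings. The bright background may protect it by keeping its reaction centres oxidised, but I cannot assume that protection holds for six days at 4 °C. Repeating the run would simply repeat any such effect, and the screen might then partly rank tolerance of flashes.

I am confident that Col-0 loses photosystem II efficiency under this combination of cold, light and imaging, but would not yet attribute the size of the loss to chilling. Before scaling up, repeat the pilot with some plants at each temperature shielded from the daytime pulses, under the same growth light, and measured only before dawn. If the chilled groups decline equally, screen the 150 accessions as planned. If the spared plants fare better, screen using predawn readings alone.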